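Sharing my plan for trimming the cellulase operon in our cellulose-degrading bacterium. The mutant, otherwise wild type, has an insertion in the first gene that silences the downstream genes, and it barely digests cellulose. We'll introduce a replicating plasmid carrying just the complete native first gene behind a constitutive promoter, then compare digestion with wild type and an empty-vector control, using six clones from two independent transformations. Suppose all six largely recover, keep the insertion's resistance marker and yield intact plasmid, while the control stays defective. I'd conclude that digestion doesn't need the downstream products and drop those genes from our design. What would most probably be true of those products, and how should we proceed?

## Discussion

The inference requires the downstream genes to remain silent in the recovered clones, and none of the proposed checks measures that. Supplying the first protein in trans should not ordinarily relieve polarity. Strong recovery would therefore mean either that this protein alone suffices or that downstream expression has returned. For an operon devoted to cellulose digestion, the first would surprise me, although enzymes encoded elsewhere could compensate.

Could expression return in all six clones? Spontaneous suppressors are a poor explanation across two transformations when the empty vector stays defective, and simple loss of the insertion is contradicted by the retained marker. But the complementing plasmid has something the empty vector lacks, namely a whole gene's worth of homology to the locus in a presumably recombination-proficient host.

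A single crossover within that gene, on the downstream side of the insertion, would place the plasmid's constitutive promoter and a rebuilt first gene directly ahead of the rest of the operon. The interrupted copy and its marker would stay in the chromosome. Free plasmid could coexist with the integrated copy or arise by excision, so recovering intact plasmid excludes nothing. The same event could recur in independent transformants, and growth on cellulose would enrich it. Because the enzymes act outside the cell, even a subpopulation might produce substantial digestion.

I therefore think that the downstream products are most probably being made again and contributing to digestion, with plasmid integration as the likeliest cause. That is an expectation rather than proof, but it is strong enough that I would keep the genes in the design for now.

I would first examine the digesting cultures for downstream proteins, alongside PCR for the predicted junction between plasmid promoter and downstream chromosome. Then I would test the first gene in a strain with the downstream genes cleanly deleted, and drop them only if that strain still digests cellulose well.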